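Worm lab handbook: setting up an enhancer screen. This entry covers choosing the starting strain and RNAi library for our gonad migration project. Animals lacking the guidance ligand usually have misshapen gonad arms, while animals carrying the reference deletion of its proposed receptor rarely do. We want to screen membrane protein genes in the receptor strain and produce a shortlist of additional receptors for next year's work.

The screen is justified by the gap between the two mutants, and that gap could come from receptor still made by the reference strain. Settle this before ordering clones. Skip to step 4 only if protein loss has already been verified in these cells at this stage.

1. Map the deletion against every annotated transcript. Loss of a promoter or one first exon can leave a usable coding sequence. Neither a database label nor a strong defect in another organ establishes that nothing is made.

2. Blot larvae collected during migration, with wild type and any confirmed null as controls. The null distinguishes faint receptor bands from cross-reactivity. Check which products carry the epitope, because a C-terminal antibody overlooks N-terminal pieces. Whole-worm extracts can dilute protein from a few cells, and total mRNA cannot answer the question.

3. If the allele remains doubtful, remove the entire coding region and verify protein loss. Give this step priority, since a little receptor may guide most gonads correctly and send us hunting for a gene that does not exist. Do not accept a frameshift on sequence alone, as it may spare a short isoform.

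4. Raise the verified null, reference strain, ligand null and wild type together. Score the fraction of abnormal arms and the severity of each error, because mutants can agree on one measure and differ on the other. Confirm with an independent distal tip cell marker, and rescue the null to exclude unrelated mutations.

5. Cancel the search for a redundant receptor if the receptor and ligand nulls match. There is then no gap for it to explain, although a co-receptor is still possible and binding is untested.

6. Order the library if the verified null remains milder, and screen in that null. Hits in a leaky strain would mix parallel receptors with genes that merely help the remaining protein work. Set hit thresholds from the step 4 scores, since there is no dependable general figure for how much a leaky allele hides.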